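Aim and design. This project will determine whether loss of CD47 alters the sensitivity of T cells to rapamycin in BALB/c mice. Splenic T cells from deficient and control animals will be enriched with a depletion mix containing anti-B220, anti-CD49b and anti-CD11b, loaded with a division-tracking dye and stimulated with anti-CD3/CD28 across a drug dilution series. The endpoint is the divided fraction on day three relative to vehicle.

Rationale. Immature NK cells lacking B220, CD49b and CD11b escape this depletion. They are more abundant in CD47-deficient spleens and divide in stimulated cultures, more so when CD47-deficient. An all-live-cell endpoint could thus confuse cell composition with drug sensitivity. The evidence is limited and comes from C57BL/6, so carryover will be measured in every animal.

Panel. Both genotypes will be Fc-blocked and stained before dye loading and at harvest. The usual viability, CD3, CD4, CD8 and NK1.1 panel will use NKp46 and CD122 in place of NK1.1, which does not stain BALB/c cells. Whole spleen will set the gates.

Input. CD3−CD4−CD8− cells and their NK-marker-positive subset will be reported as percentages of live singlets. Cells seeded will equal the T-cell target divided by the CD3+ fraction.

Primary analysis. Division will be scored in NKp46-negative CD4+ and CD8+ cells. Activation lowers CD3 and raises CD122 on T cells, so neither will define this gate.

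Confirmation. Because gating leaves effects on neighboring cells intact, any genotype difference will be retested with identically sorted T cells.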